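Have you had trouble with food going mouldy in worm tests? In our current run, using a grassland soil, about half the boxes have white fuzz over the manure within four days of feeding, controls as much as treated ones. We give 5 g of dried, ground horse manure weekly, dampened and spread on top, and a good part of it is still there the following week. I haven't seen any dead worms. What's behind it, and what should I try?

Mould is a common nuisance in worm tests, and yours is most likely down to overfeeding. Damp manure left on the surface for a week is ideal for fungi, and the worms may be eating less of it because the grassland soil provides food of its own. With controls equally affected, the treatment is unlikely to be responsible, and a little white fuzz is usually harmless.

I'd work through these in order:

- There is more food than they can eat. Lift off the mouldy leftovers, checking for worms and cocoons, and drop to 2 to 3 g a week, increasing again once it is being cleared. OECD 222 allows a reduced ration when food remains uneaten. Treat all boxes alike and record the amounts.
- The surface is staying too wet. Heavy condensation is the giveaway. Clear the lid vents, check moisture by weight, and use only about 1 ml of water per gram of manure. Put it in one or two patches, which are easier to remove than a layer.
- The manure is mouldy or unpalatable. Pasteurise it, dry it thoroughly and store it airtight, or change batch. Make sure the horses hadn't recently been wormed. Field soil brings its own spores, so clean food alone won't prevent mould.
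- The worms aren't feeding well. If they are sluggish, losing weight or avoiding the soil, check its pH and moisture, and compare them with worms in artificial soil. The usual 40 to 60% of water holding capacity can leave a natural soil too dry for worms, because fine pores hold water tightly. The best level varies with the soil, so try a spare box at about 70% and see whether feeding improves.

To separate these, run spare boxes for a week with the full ration, a half ration and a half ration of different manure, plus your usual food in artificial soil. Leftovers in the grassland soil alone point to the soil, while improvement only with new manure points to the batch. If mould persists, cover the food with a little of each box's own soil, and avoid fungicides, as some are very toxic to worms.

If this is the standard reproduction test, mix the final feed into the soil when the adults come out on day 28, then stop feeding. The run should be usable provided the controls meet the validity criteria.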